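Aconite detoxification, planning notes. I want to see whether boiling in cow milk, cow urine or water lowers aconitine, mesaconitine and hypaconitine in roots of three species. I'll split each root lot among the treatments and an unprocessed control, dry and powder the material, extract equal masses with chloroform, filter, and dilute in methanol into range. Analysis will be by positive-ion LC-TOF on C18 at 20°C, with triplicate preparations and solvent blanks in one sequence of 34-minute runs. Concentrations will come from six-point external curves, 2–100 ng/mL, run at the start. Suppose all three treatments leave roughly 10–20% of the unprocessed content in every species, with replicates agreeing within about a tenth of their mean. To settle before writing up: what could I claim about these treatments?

Your 36 preparations take about 20 hours to run, plus standards and blanks, so the response could drift away from the opening calibration. To create this result, though, sensitivity would have to fall five- to tenfold, specifically while the treated samples were running. Ordinary drift over a day is more like a few percent to a few tens of percent. That could blur differences among treatments, but would not explain their common drop. Interleaving samples and reinjecting a standard would document it.

Milk or urine residues could also change extraction recovery or suppress ionisation, which external curves would not correct. However, dilution to ng/mL levels should greatly reduce suppression, and plain water gives a similar fall without adding either matrix. A large real loss is also chemically expected, because these diester alkaloids hydrolyse on boiling and can leach into the liquid. Spiking treated and untreated powders would help refine the percentages.

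You can claim that, under your conditions, boiling in milk, urine or water lowered the extractable aconitine, mesaconitine and hypaconitine content by roughly 80–90% per unit dry mass in the tested lots of all three species. I wouldn't rank the liquids on small differences, and these results show no clear advantage of milk or urine over water. Describe this as a substantial reduction in three major toxic alkaloids. It does not establish that the roots are safe, since the remainder can still be dangerous and you haven't measured other alkaloids or hydrolysis products.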